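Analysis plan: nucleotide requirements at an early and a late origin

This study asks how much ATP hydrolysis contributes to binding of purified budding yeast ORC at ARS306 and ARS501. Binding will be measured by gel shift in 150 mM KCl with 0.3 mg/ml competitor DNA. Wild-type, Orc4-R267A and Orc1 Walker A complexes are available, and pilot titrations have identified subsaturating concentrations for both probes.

The primary contrast will be wild type with ATPγS against wild type with ATP. We will not estimate the contribution of hydrolysis from R267A. That complex appears normal in permissive footprinting, but at our stringency it is expected to lack the approximately sevenfold ATP stimulation, which would inflate the estimate. ATPγS should preserve binding while suppressing hydrolysis.

Each protein will be assayed with ATP, ATPγS and no nucleotide, the last using mixes treated with apyrase before ORC addition. Probes with disrupted ORC sites will establish specificity, and ATPγS turnover will be checked over the incubation.

Occupancy will be defined as single-ORC signal/(single-ORC signal + free probe), scaled to wild type with ATP on the same gel. Stimulation will be occupancy with ATP divided by occupancy without nucleotide, with values near one scored as loss.

Wherever R267A binds poorly but wild type with ATPγS binds well, we will report a mutant binding defect that lost hydrolysis does not explain. Because prior evidence is limited to one origin, each probe will be assessed separately. Equal occupancy will not be taken to imply equal dissociation rates.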